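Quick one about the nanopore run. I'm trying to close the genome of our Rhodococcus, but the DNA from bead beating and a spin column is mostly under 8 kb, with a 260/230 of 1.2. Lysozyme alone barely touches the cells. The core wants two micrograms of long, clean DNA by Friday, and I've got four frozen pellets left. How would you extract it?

I'd use a longer enzymatic lysis followed by CTAB and chloroform, with no beads or column. Try one pellet today, keeping three in reserve.

For 50 to 100 mg of cells, wash in TE and resuspend thoroughly in 1 ml of 50 mM Tris pH 8, 10 mM EDTA and 1% Triton with 20 mg/ml fresh lysozyme and RNase A. Incubate at 37 °C for two to three hours, adding mutanolysin if available. Add SDS to 2% and proteinase K to 0.5 mg/ml, then leave at 55 °C for two hours. The cells often look intact until this step, when the lysate should turn viscous.

Add NaCl to 0.8 M, then CTAB to 1%, and heat at 65 °C for ten minutes to bind polysaccharides. Extract by gentle inversion with chloroform, phenol-chloroform and chloroform again. Add 0.7 volumes of isopropanol, spool, wash twice in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips, quantify by Qubit and aim for a 260/230 near 2.

If lysis is poor, grind the next pellet under liquid nitrogen and join at the SDS step. Also start a backup culture now, adding 1 to 2% glycine for the last few doublings to weaken the wall.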